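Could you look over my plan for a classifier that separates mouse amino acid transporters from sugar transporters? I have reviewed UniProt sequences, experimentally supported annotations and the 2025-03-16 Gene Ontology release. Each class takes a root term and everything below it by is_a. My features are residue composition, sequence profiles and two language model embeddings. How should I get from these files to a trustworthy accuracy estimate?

Your most important job comes before training: check that the descendant terms describe the transport you mean. Experimental evidence supports a protein's assignment to a term, but says nothing about that term's parents.

Your release puts glutamate-gated ion channels (GO:0004970) beneath amino acid transmembrane transporter activity (GO:0015171). Glutamate opens these channels, and inorganic ions pass through. Correctly annotated mouse AMPA and NMDA receptor subunits can therefore clear your filter and be labelled amino acid transporters.

1. For both roots, export the root and all its is_a descendants, with definitions and directly annotated proteins.
2. Read each term that supplies a protein. Ask whether it requires the substrate to cross the membrane. Where it does not, follow its parents towards the root to find the bad link.
3. Subtract each offending term and all its descendants from the allowed terms, starting with GO:0004970. If all the contributing sugar terms fit, leave that class alone.
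4. Collect proteins by matching direct annotations to what remains. Avoid tables with ancestors already filled in, since these may carry the mistake. Retain any protein with separate, valid support for transport.
5. Count the members by family, domain and other functions. Look into surprising groups, and verify that the receptors have gone while real carriers, such as the SLC1 glutamate transporters, remain.
6. As a secondary check, standardize each of your four representations, retain the principal components explaining 95% of the variance, and fit an Isolation Forest. Inspect proteins flagged in two or more. Genuine transporters can be flagged, and a whole receptor family can cluster together and go unnoticed.
7. Cross-validate on the corrected labels. Confine any removal of statistical outliers to training folds, because discarding difficult test cases flatters the score.

Keep the biological correction even if accuracy barely moves. A model can learn a wrong label very well.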